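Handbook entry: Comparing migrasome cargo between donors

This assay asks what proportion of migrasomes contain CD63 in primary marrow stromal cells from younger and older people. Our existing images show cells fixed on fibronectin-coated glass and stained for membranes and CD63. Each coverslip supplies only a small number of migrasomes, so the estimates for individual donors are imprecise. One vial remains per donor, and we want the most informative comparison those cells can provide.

Precision here depends on migrasome yield, so settle the coating first. Fibronectin favours crawling, but stromal cells also generate migrasomes by retracting their edges on the spot, and poly-L-lysine tends to yield more, probably through firmer anchorage.

1. Coat with poly-L-lysine at 5 µg/cm², for example 0.4 mL of 50 µg/mL over 4 cm². Adding more fibronectin is unlikely to help.
2. Before thawing the last vials, test both coatings at that density on spare cells, because the evidence is limited. Compare median counts from over 50 cells per coating in three independent runs, and check whether CD63 positivity shifts.
3. Use the better coating for every donor, so that surface cannot be confused with age. Seed sparsely at passages 3–5.
4. Fix with paraformaldehyde at 24 hours to limit detachment.
5. Stain with wheat germ agglutinin and for CD63, verifying a subset with TSPAN4. Image whole perimeters, because fibres can surround stationary cells.
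6. Compare one proportion per donor, since donors are the independent units. Conclusions apply to the surface used.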